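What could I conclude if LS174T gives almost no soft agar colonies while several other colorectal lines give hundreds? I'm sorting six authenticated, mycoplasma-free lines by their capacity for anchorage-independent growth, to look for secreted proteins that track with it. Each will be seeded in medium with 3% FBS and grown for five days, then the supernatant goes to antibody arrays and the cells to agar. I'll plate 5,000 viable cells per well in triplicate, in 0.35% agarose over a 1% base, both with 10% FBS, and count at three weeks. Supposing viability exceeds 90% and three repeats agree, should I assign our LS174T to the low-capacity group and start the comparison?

Authentication and mycoplasma testing make a wrong or infected culture unlikely, and hundreds of colonies from other lines would show that the agarose and feeding can support growth. Three weeks is normally long enough for a line like LS174T, which is tumorigenic and generally regarded as able to grow in soft agar. A nearly empty well would therefore be somewhat surprising.

The cells reaching that agar will first have spent five days in 3% serum, conditioning the medium you collect. During that time, each line may respond differently. One may keep cycling, while another becomes crowded, exhausts its nutrients, arrests or differentiates. LS174T is a mucin-producing line with goblet-like features, so a shift toward a poorly clonogenic state is a plausible risk. Such cells can still exclude dye and score above 90% viable. Returning them to 10% serum may not rescue them when they are also isolated and denied attachment, and three repeats would simply repeat the same pretreatment.

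Harvesting adds another route to a low count. LS174T grows in tight, sticky clusters, and dispersing them can injure cells without immediately breaking their membranes. A low count could thus mean that the plated cells cannot found colonies anywhere, regardless of anchorage. This matters for the arrays because the same stressed or differentiated culture supplies the supernatant, so proteins reflecting its condition could appear to track with anchorage independence.

On that result alone, you could conclude only that LS174T forms few colonies after this preparation, so hold the assignment. Alongside your first run, plate LS174T and one expected strong line from both the five-day cultures and subconfluent cultures in 10% serum, into agar and at clonal density on plastic. If LS174T clones on plastic but fails in agar from both histories, assign it to the low group. If the healthy culture grows in agar, classify all six lines from healthy cultures instead. If it fails on plastic too, leave it unclassified, because the assay has not isolated its need for anchorage.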